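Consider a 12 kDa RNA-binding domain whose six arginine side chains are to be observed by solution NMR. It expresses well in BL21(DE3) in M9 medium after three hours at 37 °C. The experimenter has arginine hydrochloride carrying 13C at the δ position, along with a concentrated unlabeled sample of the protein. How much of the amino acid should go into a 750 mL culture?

Arginine incorporation in non-auxotrophic E. coli follows an S-shaped dose curve, remaining low up to about 40 mg/L and passing 85% at 80–120 mg/L. Counting the arginine in new cells and product suggests only 30–50 mg/L. That calculation trusts feedback inhibition to exclude unlabeled arginine, and it falls short by roughly twofold.

The economical dose is therefore 80 mg/L of free arginine. Here, the hydrochloride required is 0.75 L × 80 mg/L × 1.2, or 72 mg. Add it at an OD600 near 0.6 and induce half an hour later. When supplies are limited, shrink the culture, since halving the concentration costs more than half the signal.

Experience differs between laboratories, so enrichment should be verified. Record 1H–13C HSQC spectra of both samples and divide labeled peak heights by reference heights. If s is the mean ratio for natural-abundance methyls and R is the ratio for an arginine Cδ–Hδ peak, the labeled fraction is approximately 0.011 × R/s. Average over the peaks that stand well clear of the noise.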